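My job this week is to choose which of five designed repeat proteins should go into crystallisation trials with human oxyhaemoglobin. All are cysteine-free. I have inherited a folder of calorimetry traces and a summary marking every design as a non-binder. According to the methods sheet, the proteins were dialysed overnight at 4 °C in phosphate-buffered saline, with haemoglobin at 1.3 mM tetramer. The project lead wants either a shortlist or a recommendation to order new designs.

I cannot discard designs on these negatives. Millimolar oxyhaemoglobin sat overnight without reductant, which can hide even low-micromolar binding. The likely culprits are superoxide and peroxide from the haem damaging surface residues. New designs tested the same way could fail for the same reason.

The shortlist needs new measurements. I will dialyse fresh proteins overnight in cold phosphate-buffered saline with newly added 1 mM β-mercaptoethanol, 70 μL per litre. Treating the leftovers might not repair them. Then I will inject 1.3 mM tetramer into 150 μM of each design, in 2 μL steps at 25 °C, and subtract a full haemoglobin-into-dialysate run.

Support for this explanation is limited, so I will also try an established binder against both old and protected haemoglobin. If only the protected batch binds, the original handling was at fault.

Designs with clear curves go forward to crystallisation. Any still flat get a second temperature and a pull-down before I drop them. For now, I will change the summary to read "inconclusive" and ask that the order wait.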